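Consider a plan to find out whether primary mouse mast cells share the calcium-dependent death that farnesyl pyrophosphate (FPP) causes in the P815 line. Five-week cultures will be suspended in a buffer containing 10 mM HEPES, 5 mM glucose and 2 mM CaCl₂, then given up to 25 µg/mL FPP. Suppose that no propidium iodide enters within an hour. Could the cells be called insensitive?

Notice that the stimulus encounters its cofactor in the bulk liquid, before it reaches a cell. If the pair is poorly soluble, some of the stimulus settles out, and a limit imposed by chemistry can pass for a property of the organism.

FPP can precipitate in calcium-containing buffers. This probably helps to explain why even P815 cells need 30–60 µg/mL in Tyrode's buffer, although they respond to 9–12 µg/mL in saline when calcium comes later. The primary cells might thus be labelled insensitive after an inadequate exposure. For them this is only a suspicion, since their threshold is unknown.

To test it, supply the lipid first. Wash the cells twice in calcium-free PBS, suspend them in 0.9% NaCl with the dye, and titrate FPP from 6 to 60 µg/mL. Run a matching saline series with calcium present from the outset, inspect both for precipitate, and include P815 cells as a positive control. If early calcium is hiding a response, death should appear at lower doses in the wells given 10 minutes of FPP alone and then 2 mM CaCl₂.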